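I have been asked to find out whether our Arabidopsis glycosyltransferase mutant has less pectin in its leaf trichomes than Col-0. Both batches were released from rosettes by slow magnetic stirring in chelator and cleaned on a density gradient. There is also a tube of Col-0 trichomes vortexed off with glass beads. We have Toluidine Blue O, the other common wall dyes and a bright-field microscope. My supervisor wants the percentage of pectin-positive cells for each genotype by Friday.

The decision that matters most is how long I leave the dye on. I should allow the stirred trichomes about an hour. Vortexed ones mostly color in five minutes, but stirred ones are largely clear or faint then, probably because dye enters undamaged walls slowly. That mechanism is unproven. Still, with a quick stain I could mistake a difference in fragility for a difference in pectin, and the gradient will not have removed the lag.

1. I will wash each batch into phosphate-buffered saline and transfer 20 µL portions with a cut tip.
2. Each gets 20 µL of 0.02% (w/v) aqueous Toluidine Blue O, giving 0.01%, a conventional starting concentration.
3. Before the real count, I will incubate portions in the dark for 5, 30, 60 and 120 minutes. An hour is known to work, but the evidence is qualitative and does not establish a minimum.
4. I will rinse briefly if the background interferes, then mount in water or buffer.
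5. Under bright field, pinkish purple walls count as positive for acidic polysaccharides. Faint and clear cells get their own columns, and I divide positives by all cells scored.
6. I will pick a time at which that fraction has stopped rising in both genotypes and use it throughout.
7. Alongside, I will stain the vortexed sample to confirm that the dye works, and put a portion of each stirred batch in Ruthenium Red.

If the vortexed cells darken first, that does not mean they kept more pectin. If Ruthenium Red colors a batch that stays pale in Toluidine Blue O, pectin is there and my conditions need adjusting. Only weak color with both Ruthenium Red and the long incubation would make me suspect depletion, which I would confirm chemically. My report should also say that positive staining cannot exclude partial loss.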